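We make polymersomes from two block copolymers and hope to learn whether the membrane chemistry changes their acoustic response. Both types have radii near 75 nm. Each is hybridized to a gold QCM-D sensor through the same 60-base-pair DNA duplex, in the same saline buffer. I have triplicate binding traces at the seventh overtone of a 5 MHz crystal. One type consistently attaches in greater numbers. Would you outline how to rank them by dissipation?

That duplex is about 20 nm long, so your polymersomes are held clear of the gold. There, hydrodynamic coupling between neighbors persists to very low coverage, and ΔD/|Δf| rises about 40% for each tenfold drop in binding. Both endpoint ratios and extrapolated intercepts would make the better binder seem less dissipative.

Rank them by fitting ΔD = a|Δf|^0.85 as follows.

1. Reset both signals to zero just before attachment, since offsets bend a power law.
2. Bin the rising part of each trace, excluding points comparable to noise or drift.
3. Fit the log–log slope freely. Support for 0.85 comes from simulated rigid spheres and lipid vesicles, so verify it for your polymers.
4. Fix one exponent β for all runs, using 0.85 unless they support another shared value. Average ln ΔD − β ln |Δf| to obtain ln a.
5. Check that a stays the same over a common frequency window, then compare the triplicates.

Higher a means greater dissipation at matched frequency shift. Should the polymers need different exponents, rank their ΔD values at one shared |Δf|.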